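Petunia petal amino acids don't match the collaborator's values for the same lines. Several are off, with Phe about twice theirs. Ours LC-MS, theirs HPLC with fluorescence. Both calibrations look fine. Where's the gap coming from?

My best bet is that the petals really differed, assuming you each harvested your own. Petunia Phe feeds scent production and changes with time of day and flower age, easily by twofold. If you split the same powder, suspect LC-MS matrix effects first, since good solvent calibrations won't reveal them.

The quickest test is to swap aliquots of three or four extracts and one standard, and run each extract neat, diluted tenfold and spiked with roughly its own Phe content. If the labs agree on the same extract, the gap lies in harvest, extraction or calculation. If not, the method with poor spike recovery or dilution agreement is the suspect.

- For harvest differences, match the hour within the light cycle, days after opening and tissue (limb or whole corolla), and freeze immediately in liquid nitrogen.
- Ion suppression or enhancement affects each amino acid differently, and will change your dilution-corrected values. Add a 13C,15N amino acid mix at extraction. If you already have a labelled standard for each affected compound, this is unlikely.
- Extraction losses or thawing can shift amino acids unevenly. Run both protocols on one frozen powder, spiking before extraction, and check that neither includes hydrolysis.
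- Incomplete derivatisation would make their values low, and should improve with dilution. They should check that the borate buffer neutralises any extraction acid and that the reagent is fresh and in excess.
- Coelution inflates a result while leaving spike recovery looking fine. Check your qualifier ion ratios, and have them try a shallower gradient.

Before shipping anything, plot the ratio between labs for every amino acid. A common factor points to dilution arithmetic, weight basis or stock concentration, while scattered ratios fit the causes above.

If the swap is inconclusive, use isotope dilution LC-MS on shared powder as the reference. Should a Phe gap remain only in lines with an altered shikimate pathway, compare your extraction with one buffered at pH 10, since any accumulated arogenate becomes Phe in acidic or unbuffered extracts and labelled Phe won't correct for that. Meanwhile, compare each line with its own lab's wild type, since those fold changes may already agree.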